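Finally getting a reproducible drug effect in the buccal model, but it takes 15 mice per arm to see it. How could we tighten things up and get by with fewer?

I'd start with the analysis and the enrollment rule, which are usually the cheapest gains. Sample size scales with variance, so cutting the standard deviation by 20% takes you from 15 to about 10 per arm, and 30% gets you to about eight.

1. Use the whole growth curve where it's reliable. Fit log volume with a mixed model allowing each mouse its own slope, or analyze final log volume adjusted for an imaged baseline. With calipers alone, use later absolute volumes and drop fold-change. Try this on your existing data, then fix the method before the next study.

2. Enroll on imaged volume if you can. A cheek caliper reading near 100 mm³ can be almost all normal tissue, so even a narrow window admits very different tumors. Randomize each mouse as it qualifies, balancing imaged size and cage. You'll need some spare implants, so count those in the savings. Without imaging, randomize on a fixed day.

3. Reduce measurement error. Have one person, blind to group and previous values, measure two or three times weekly, with consistent positioning. Calipers still tend to overread small cheek tumors and underread large ones, compressing differences. CT with automated subtraction of the healthy side is more repeatable, ultrasound also captures inward growth, and excised weight is a useful cross-check.

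4. Standardize implantation. Use one operator, brief anesthesia and 20 to 30 µL through a 29 or 30 gauge needle at a fixed depth, pausing before withdrawal. Use cells from one frozen bank at the same passage, remix before each injection and finish within about an hour. Matrigel can limit leakage, but adds early bulk.

5. Protect the effect size. Give everyone soft food so that eating difficulties don't force early removals, and read out before controls start reaching humane limits. A higher tolerated dose helps if you're below the maximal effect.

To see where the effort belongs, remeasure ten tumors blind on the same day, and image them too if possible, since repeat readings can share a bias. Poor agreement points to measurement, staggered but parallel curves point to implantation and enrollment, and different slopes suggest biological variation that will be harder to remove.

Run the next study at about 12 per arm if the reanalysis supports it, and reduce further once you've seen the new variance. If the effect is simply modest, 15 may be right, and sharing one control arm across several treatments is the better saving.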